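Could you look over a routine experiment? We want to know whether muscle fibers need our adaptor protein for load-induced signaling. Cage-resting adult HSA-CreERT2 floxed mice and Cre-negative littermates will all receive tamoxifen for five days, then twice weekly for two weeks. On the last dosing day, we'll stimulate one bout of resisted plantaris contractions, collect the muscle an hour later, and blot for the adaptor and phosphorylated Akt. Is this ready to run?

Most people would ask whether tamoxifen itself alters signaling, but both groups receive it.

What caught my eye was loading a muscle with the drug still present, since identity markers can take in additional cells when conditions change. In reprogrammed rat fat stromal cells, for instance, the oligodendrocyte marker O4 appears on cells that haven't fully converted. Similarly, during sustained overload, satellite cell progeny turn on the HSA promoter and can apparently lose the gene, probably before fusion, so their defects get assigned to fibers. Reports are mixed, and such designs need checking.

However, that requires differentiating progeny, which take days to arise. Your satellite cells are quiescent throughout dosing, and you collect one hour after the first stimulus. There will be no new population for Cre to act in, so the deletion belongs to existing fibers. Run it as written.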